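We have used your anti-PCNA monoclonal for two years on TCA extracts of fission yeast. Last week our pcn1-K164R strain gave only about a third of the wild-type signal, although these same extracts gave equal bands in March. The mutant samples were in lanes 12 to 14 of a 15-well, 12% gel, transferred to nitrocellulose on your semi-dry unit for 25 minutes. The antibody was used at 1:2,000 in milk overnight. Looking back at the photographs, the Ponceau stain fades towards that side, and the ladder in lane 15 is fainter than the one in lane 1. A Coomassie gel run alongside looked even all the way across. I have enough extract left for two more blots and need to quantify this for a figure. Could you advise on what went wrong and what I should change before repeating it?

This looks like uneven transfer. The Ponceau and ladder both fade on the mutant side, while the even Coomassie gel and your March result indicate that the extracts are sound. You can keep the antibody conditions, but please don't quantify this blot.

The likeliest cause is poor contact or drying at one edge of the stack. Equilibrate the gel in transfer buffer for 10 minutes, use fully soaked papers cut to size, roll out each layer and centre the stack. Also clean the electrodes and check that the lid sits level.

Before using more extract, transfer a gel with prestained ladder or spare lysate across its width. If the same side fades, suspect a warped or worn electrode and contact us about the unit. Wet transfer at 100 V for an hour with cooling is a good fallback.

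For the repeat, alternate wild-type and mutant samples in the central lanes, with quarter, half and full wild-type loads to check linearity. Image the Ponceau and proceed only if it is even. Then normalise unsaturated PCNA bands to total protein in each lane, keeping your remaining extract for a confirmatory blot.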